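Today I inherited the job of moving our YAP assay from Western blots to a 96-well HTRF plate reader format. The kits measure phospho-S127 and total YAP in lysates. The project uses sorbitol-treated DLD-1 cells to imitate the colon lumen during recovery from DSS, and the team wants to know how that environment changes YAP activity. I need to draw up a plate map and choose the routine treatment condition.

I should make 0.1 M sorbitol for 20 minutes the routine condition. It reproduces the roughly 100 mOsm/kg increase in recovering mouse colon. Normally I would pick whichever dose gave the widest assay window, but here that could select the opposite biology. Mild stress lowers YAP phosphorylation and turns on target genes, while the familiar doses of 0.2 M and beyond push phosphorylation up through LATS. Changing the detector does not alter that.

Each well with 100 µL gets 11.1 µL of 1 M sorbitol dissolved in medium, and controls get matching plain medium. I will divide phospho-S127 by total YAP. A narrow window calls for more replicates, with the dose left alone.

Labs have had mixed outcomes and the threshold is poorly established, so plate one will carry 0, 0.05, 0.1, 0.2 and 0.4 M, identically seeded and timed. Timing gets its own plate.

Before handing over the assay, I want qPCR showing CTGF and CYR61 induction. Deleting OXSR1 should erase that induction and the lower ratio, whereas the ratio should still drop after silencing NLK.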